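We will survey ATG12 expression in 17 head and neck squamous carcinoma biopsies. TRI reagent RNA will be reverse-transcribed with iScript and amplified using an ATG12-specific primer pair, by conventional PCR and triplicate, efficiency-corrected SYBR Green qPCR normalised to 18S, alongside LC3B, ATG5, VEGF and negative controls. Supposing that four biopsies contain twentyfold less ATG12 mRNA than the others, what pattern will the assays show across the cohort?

The four low biopsies should cross the qPCR threshold about 4.3 cycles later than the other thirteen after normalisation to 18S, assuming near-perfect efficiency. Their conventional PCR bands should be fainter or missing, although cycling to plateau could hide much of the difference. Negative controls should remain blank, and LC3B, ATG5 and VEGF need not follow ATG12.

A mutation or truncation at a primer site could, in principle, make an abundant transcript look scarce. However, the primers cover only about 40 bases, ATG12 is not a commonly mutated gene in these cancers, and most single mismatches barely affect amplification. Losing detection of one allele would cost only about twofold, and stromal and immune cells would still supply normal transcript. Mimicking a twentyfold drop would require nearly all the transcript to escape detection in four independent tumours, which is implausible.

We will therefore read this pattern as reduced ATG12 mRNA in four of 17 biopsies, at roughly 5% of the level in the rest, taking the size of the difference from qPCR.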